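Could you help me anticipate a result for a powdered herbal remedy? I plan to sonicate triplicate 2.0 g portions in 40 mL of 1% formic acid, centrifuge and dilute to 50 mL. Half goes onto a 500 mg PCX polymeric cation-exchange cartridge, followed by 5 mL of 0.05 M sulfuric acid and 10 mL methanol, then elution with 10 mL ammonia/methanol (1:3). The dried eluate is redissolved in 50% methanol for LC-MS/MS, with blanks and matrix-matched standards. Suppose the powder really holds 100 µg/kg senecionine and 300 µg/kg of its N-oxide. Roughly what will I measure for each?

Let's follow both compounds through the cartridge. We load the equivalent of 1 g of powder, carrying 100 ng of senecionine and 300 ng of N-oxide. In 1% formic acid, the tertiary amine is protonated, and the more weakly basic N-oxide is largely protonated too, so both bind to the sulfonic acid sites.

Could we wash them off again? The sulfuric acid supplies up to 0.5 milliequivalents of protons, roughly comparable to the cartridge's capacity, so the question is reasonable. But protons compete poorly with organic cations, the polymer also holds these molecules hydrophobically in water, and the acid keeps them charged. Methanol then removes the hydrophobic hold but brings almost no ions to displace them. Substantial loss needs strong competition and organic solvent together, and we apply them separately in modest volumes. We would expect only small losses until the ammonia neutralises and releases both compounds.

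Could the N-oxide turn into senecionine and distort the split? We have no reducing step, and brief exposure to ammonia followed by gentle drying should convert very little. The two also differ in mass, at m/z 336 and 352, so we measure them separately.

We should therefore find close to 100 µg/kg senecionine and 300 µg/kg N-oxide, in a ratio near 1:3. Standards spiked after cleanup correct for ion suppression but not recovery, so as a rough estimate we would read 80–100 and 240–300 µg/kg, respectively.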